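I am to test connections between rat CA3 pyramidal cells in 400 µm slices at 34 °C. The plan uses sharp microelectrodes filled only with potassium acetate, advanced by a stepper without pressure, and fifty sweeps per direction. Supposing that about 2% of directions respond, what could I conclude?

I will be putting a fluid-filled probe into a working circuit, and probes can alter what they measure in every sample. A mitochondrial dye does something like this in plants, making the organelles look unusually long.

The CA3 version is that whole-cell recording can show 1% connectivity or less where nucleotide-free pipettes or voltage imaging show 4–5%. The suggested cause is ATP and GTP blown from approaching pipettes, and with those pipettes I would test for masking before invoking biology or cut axons.

That explanation needs nucleotides in the electrode and a flow to deliver them. Mine supplies neither, so there is no nucleotide comparison to run. I'll proceed as planned, divide connections by tested directions, and report about 2% detectable connectivity in these slices, with an interval allowing for clustering by animal.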